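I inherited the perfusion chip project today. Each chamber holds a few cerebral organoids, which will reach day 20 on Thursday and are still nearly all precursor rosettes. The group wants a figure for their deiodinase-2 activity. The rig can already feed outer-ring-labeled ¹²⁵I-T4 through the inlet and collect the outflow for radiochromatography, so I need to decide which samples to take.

I must pull the organoids out and sonicate them, then assay with 10 nM unlabeled T3 to divert deiodinase-3 from the labeled product. Outflow could look negative despite working enzyme, because new T3 might be degraded or, more speculatively, held inside precursors.

I'll pilot 50–100 µg protein with fresh tracer, 1–2 nM T4 and 20 mM dithiothreitol for 1–3 hours at 37°C, then methanol-extract everything for chromatography. Doubling the blank-corrected T3 count fraction, multiplying by pmol T4, and dividing by milligrams and hours gives me their enzyme capacity.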